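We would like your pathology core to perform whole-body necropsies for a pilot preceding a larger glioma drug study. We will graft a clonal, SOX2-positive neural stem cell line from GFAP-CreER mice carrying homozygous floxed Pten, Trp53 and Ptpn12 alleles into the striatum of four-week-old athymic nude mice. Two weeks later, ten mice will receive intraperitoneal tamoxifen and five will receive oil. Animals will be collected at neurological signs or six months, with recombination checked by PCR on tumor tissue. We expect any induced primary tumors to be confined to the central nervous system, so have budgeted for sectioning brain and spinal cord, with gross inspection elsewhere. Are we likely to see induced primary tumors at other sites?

Let's start with what tamoxifen can act on. Given intraperitoneally, it reaches the whole body, and GFAP promoters can be active outside the brain, for instance in some Schwann cells and enteric glia. In the donor mice, that would make peripheral tumors a real concern. Here, though, CreER and the floxed alleles exist only in the graft. The nude hosts have neither, so an induced tumor can start only where grafted cells are present.

Could those cells be elsewhere by the time you induce? Some could enter the ventricles or meninges and travel in cerebrospinal fluid, but that leads to the brain and spinal cord, which you are sectioning. Some could reflux along the needle track and grow under the scalp, but that would be a local graft deposit, and a mass there would be apparent when the skull is opened. A distant primary would require neural stem cells to enter the circulation, lodge in a foreign tissue and persist for two weeks with those tumor suppressors still intact, while keeping the GFAP driver active. That seems a remote prospect, particularly as nude mice retain natural killer cells.

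What if CreER leaks and some cells recombine early? That could give tumors in the oil group, but they would still come from the graft, so it changes the timing more than the location. Later spread from an established glioma is conceivable, though it would be metastasis, and I would expect an expanding striatal mass to force collection first.

Then there are the hosts themselves. They will be only about seven months old at the end, so an occasional spontaneous lesion, such as a lymphoma, is possible, but it could not result from your deletions. Gross inspection could miss a microscopic deposit, so a clean necropsy won't prove that no cell ever escaped. Still, for it to conceal a meaningful burden of induced primaries, there would have to be a susceptible population in the periphery, and this design supplies no likely source of one.

So no, you are unlikely to see induced primary tumors at other sites. Go ahead with brain and spinal cord sectioning and gross inspection elsewhere, as budgeted.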